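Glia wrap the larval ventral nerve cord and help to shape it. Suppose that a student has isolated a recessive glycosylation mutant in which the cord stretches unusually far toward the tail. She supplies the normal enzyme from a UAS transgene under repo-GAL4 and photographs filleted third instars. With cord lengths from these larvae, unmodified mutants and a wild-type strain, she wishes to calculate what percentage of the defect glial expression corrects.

The calculation must start from mutants that carry repo-GAL4 without the enzyme transgene. This driver is itself a lethal repo allele, and even one copy can aggravate elongation. Starting from unmodified mutants could therefore give zero percent despite substantial shortening. The interaction is not established across mutants, so she must measure it in hers. With mean lengths D for driver-only mutants, R for rescue larvae and W for wild type, the percentage is 100 × (D − R)/(D − W). It includes any reversal of the driver's contribution and should accompany a confidence interval for D − R.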